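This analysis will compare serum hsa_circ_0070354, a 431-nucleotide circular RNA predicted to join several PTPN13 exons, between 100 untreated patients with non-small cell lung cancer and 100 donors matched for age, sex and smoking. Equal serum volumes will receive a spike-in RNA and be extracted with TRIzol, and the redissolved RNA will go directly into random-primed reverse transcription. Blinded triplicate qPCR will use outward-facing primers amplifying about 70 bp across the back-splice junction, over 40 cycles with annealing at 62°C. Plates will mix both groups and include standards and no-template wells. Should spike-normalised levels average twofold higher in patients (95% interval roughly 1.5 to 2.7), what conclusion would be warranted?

With no DNase step, we should ask whether DNA could supply the signal. Roughly, a millilitre of serum might contain 10,000 genome copies. If 1% survives TRIzol separation and a tenth reaches each well, we have about ten copies. That could compete with a scarce RNA, but only if it amplifies, and on normal PTPN13 our primers point away from each other.

Could a rearrangement turn them inward? A tandem duplication would usually leave intronic sequence between them, often kilobases, whereas serum DNA is largely short fragments. We would need an almost exact copy of the back-splice junction in many patients. At an illustrative 1% tumour fraction, even that gives only about 0.1 copy per well, so it is an implausible source of a twofold difference.

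Reverse transcriptase could also lap a 431-nucleotide circle and copy the junction several times. That inflates absolute counts, but should multiply both groups alike and cancel in our ratio.

We can conclude that this back-spliced RNA is about twice as abundant on average in these patients' serum as in matched donors', plausibly 1.5 to 2.7 times. That supports an association with the cancer and a candidate biomarker, while tumour origin, causation and diagnostic accuracy remain to be established.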